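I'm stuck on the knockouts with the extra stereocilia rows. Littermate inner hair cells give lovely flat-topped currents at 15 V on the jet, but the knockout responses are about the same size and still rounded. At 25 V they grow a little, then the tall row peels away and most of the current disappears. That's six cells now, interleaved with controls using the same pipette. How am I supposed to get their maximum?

Stay at 15 V and add an excitatory offset, which can recruit more current without splitting the bundle. My best bet is that the extra rows are poorly coupled, so some channels are recruited late while the tall row takes the strain. Your interleaved controls make a rig fault unlikely.

Deliver two identical sinusoidal bursts separated by a step toward the tall row, timed identically in both genotypes. Try 100 ms at a quarter of the peak drive, increasing the step cautiously until the second response stops growing. A second-to-first response ratio above one, absent without the step, suggests the sinusoid alone missed current. These settings need piloting, and even a plateau doesn't prove full recruitment.

Also film both genotypes at 15 V. If the knockout tall row moves while the short rows lag, suspect coupling. If the whole bundle moves less, suspect stiffness. If it moves together and as far as the control, a broader operating range is likelier.

If the offset doesn't help, try a jet opening wide enough to cover the whole bundle, around 10 µm, at a fixed distance. Use single 10 to 20 ms excitatory steps a few seconds apart, rising from 15 V in 1 to 2 V increments, staying well below 25 V. Keep inhibitory steps just large enough to close the resting channels. With either protocol, recheck the 15 V response between sweeps and stop when it falls by more than about 10%. Look for current leveling off over two or three steps while displacement still grows.

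If they still peel, try a fire-polished stiff probe shaped to fit the bundle, stepping to about 1 µm. It helps most with stiff bundles, although uneven contact can miss rows and underestimate the current. Run controls the same way.

Failing that, report the largest reproducible current as a lower bound, alongside current versus displacement curves and the damage threshold. Treat your six cells that way, using only sweeps before peeling, and don't extrapolate a Boltzmann fit without a plateau. Since they already match controls while apparently unsaturated, their true maximum may be larger.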